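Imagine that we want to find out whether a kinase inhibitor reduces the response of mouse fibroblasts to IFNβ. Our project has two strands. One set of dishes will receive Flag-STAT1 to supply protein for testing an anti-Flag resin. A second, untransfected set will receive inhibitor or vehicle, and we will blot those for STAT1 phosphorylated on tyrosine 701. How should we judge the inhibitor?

Compare inhibitor and vehicle dishes, each with and without IFNβ, and read the phosphorylated band against total STAT1. Now, you may remember that transfected STAT1 can be phosphorylated in mouse fibroblasts without any added interferon, which can disguise a block in signaling. That matters when the construct supplies the band you are interpreting. But look at where our plasmid goes. It enters only the dishes for the resin test, while the inhibitor dishes contain just their own STAT1. So read the blot normally, and take reproducibly weaker induction as inhibition.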